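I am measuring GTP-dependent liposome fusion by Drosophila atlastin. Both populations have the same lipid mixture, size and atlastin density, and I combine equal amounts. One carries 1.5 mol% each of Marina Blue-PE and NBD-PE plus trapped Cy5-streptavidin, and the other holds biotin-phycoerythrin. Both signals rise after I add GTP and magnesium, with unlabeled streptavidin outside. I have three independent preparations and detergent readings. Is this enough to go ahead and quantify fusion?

Yes, go ahead with the usual calibrated analysis. Probe placement becomes a concern when the two populations differ, as with synaptobrevin on one side and syntaxin-1–SNAP-25 on the other. One side might then lose dye preferentially or fuse repeatedly, so the reaction needs running with the probes reversed. Your populations have the same protein, lipids and size and are mixed equally. Exchanging their probes would simply recreate the experiment you have already done.

1. Correct the traces for dilution, and compare them with a reaction lacking GTP to identify drift and background.
2. Normalize the lipid signal by subtracting the starting donor intensity and dividing by the difference between the detergent and starting intensities.
3. Calibrate with liposomes at several dye densities, including 1.5 and 0.75 mol%. For each, calculate E = 1 − F/F₀, where F and F₀ are the dilution-corrected donor intensities before and after detergent.
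4. Calculate [E(x) − E(x/2)]/E(x) for your starting density x. This is the signal expected when every labeled liposome fuses once with an unlabeled one of equal size. At your density, expect only about 15–20%, so a percentage of the detergent signal is not a percentage of liposomes fused.
5. Take the content signal from reactions containing external unlabeled streptavidin, for which 5 µM is suitable. Normalize it to a separate detergent sample without that competitor, which would otherwise block the reference signal.
6. Titrate each content probe against the other so that you know how the response varies with their ratio.
7. Report the calibrated lipid and content signals with their variation across your three preparations.

As in any homotypic assay, fusion between two liposomes carrying the same probes is invisible, so state that your values describe mixing between the two populations. A GTP-dependent lipid signal accompanied by leakage-protected content mixing can be read as fusion in the ordinary way.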